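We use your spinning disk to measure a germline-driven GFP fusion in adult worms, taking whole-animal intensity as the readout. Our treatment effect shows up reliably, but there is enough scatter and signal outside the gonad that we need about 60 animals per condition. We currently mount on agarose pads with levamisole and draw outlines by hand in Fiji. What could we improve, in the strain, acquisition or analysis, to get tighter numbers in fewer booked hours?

My best bet is that gut autofluorescence is inflating your scatter, so measure only the gonad. Outline a consistent region in brightfield, take background-subtracted mean intensity, and image age-matched untagged worms identically to check whether the outside signal is autofluorescence. If so, a narrower GFP emission filter helps. If it's real GFP, consider a single-copy insertion with a germline promoter and suitable 3′ UTR. Even these can express in the gut, possibly through enhancers in native introns, so if yours has those, try cDNA with synthetic introns and recheck.

Synchronise tightly with a two-hour egg lay, since germline size changes quickly with age. Line up 10 to 15 worms per pad, image within 15 minutes, and use a 10x or 20x objective with saved positions, 2x2 binning and fixed, unsaturated settings.

Longer term, a red germline marker would allow automatic masking in Fiji and normalisation, provided treatment doesn't affect it. First, reanalyse existing images with gonad outlines to see whether the effect holds and how many animals you'd save.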